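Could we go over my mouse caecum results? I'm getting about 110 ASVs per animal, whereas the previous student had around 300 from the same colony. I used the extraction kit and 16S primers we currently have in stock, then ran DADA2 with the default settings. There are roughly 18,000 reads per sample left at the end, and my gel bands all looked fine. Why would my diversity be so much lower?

My first suspicion is that the two numbers were produced differently. Around 110 ASVs is lowish for conventional mouse caecum, but older OTU pipelines could easily give 300 from similar material. Your 18,000 reads should be enough, and good gel bands say little about diversity.

The quickest test is to run the previous student's raw reads through your pipeline, processing each run separately and comparing at equal depth. If theirs fall to about 110, the difference is computational. If they stay near 300, look at your read quality, lab methods and mice.

1. The counting may differ. Check whether their 300 meant OTUs or ASVs, per animal or overall, and whether they pooled samples. DADA2 defaults to unpooled inference, which misses rare variants, so try pool="pseudo" on both datasets.
2. The defaults may be discarding real sequences. Track reads through each step, since a decent final count can hide heavy losses. Primers aren't removed by default and can cause false chimera calls, so trim them with cutadapt. If merging is the problem, retain at least 20 bases of overlap, particularly for V3 to V4. A jump in richness using forward reads alone supports this.
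3. Your kit or primers may differ from theirs. Weak lysis underrepresents the diverse Lachnospiraceae and Ruminococcaceae, so add bead beating if these are depleted. Different 16S regions also resolve different numbers of ASVs, so use their primers if you need a direct comparison.
4. The colony may really have changed. Ask the facility about rederivation, antibiotics, diet or room moves, and check that the ages match. Losing whole groups, such as Muribaculaceae, would fit this.

If reanalysis doesn't settle it, sequence a few of their old DNA extracts alongside yours, with a whole-cell mock community and a blank. If their DNA now gives low counts, suspect your PCR or sequencing. If it stays rich, re-extract a few of your samples by their method to separate extraction from a real change in the mice.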